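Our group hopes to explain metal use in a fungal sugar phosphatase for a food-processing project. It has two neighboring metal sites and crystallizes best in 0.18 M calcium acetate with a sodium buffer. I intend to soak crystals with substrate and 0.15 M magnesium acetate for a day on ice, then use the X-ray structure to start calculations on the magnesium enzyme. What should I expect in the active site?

The usual move is to see product, confirm one magnesium and assume its partner matches. However, neither product nor a neighboring ion identifies a site's occupant at freezing. Calcium can stay in the majority at a polymerase's catalytic site A after comparable treatment. That is known only from occupancy refinement in one crystal form, so your phosphatase may or may not retain any.

Give each site three trial refinements, using magnesium, sodium and a calcium/magnesium mixture. Compare difference peaks, B-factors and lightly restrained oxygen contacts. Magnesium is supported by contacts around 2.1 Å with no unexplained density. Contacts around 2.4 Å plus extra density call for calcium with a refined occupancy. Long contacts alone require an anomalous map to separate sodium from partial calcium, with sulfur peaks as your sensitivity check and longer-wavelength data if needed.

If calcium appears, try several washes or calcium-free growth first, then reassess, since a site could end up vacant or holding sodium. Treat the structure as the magnesium enzyme in your calculations only once both sites pass independently.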